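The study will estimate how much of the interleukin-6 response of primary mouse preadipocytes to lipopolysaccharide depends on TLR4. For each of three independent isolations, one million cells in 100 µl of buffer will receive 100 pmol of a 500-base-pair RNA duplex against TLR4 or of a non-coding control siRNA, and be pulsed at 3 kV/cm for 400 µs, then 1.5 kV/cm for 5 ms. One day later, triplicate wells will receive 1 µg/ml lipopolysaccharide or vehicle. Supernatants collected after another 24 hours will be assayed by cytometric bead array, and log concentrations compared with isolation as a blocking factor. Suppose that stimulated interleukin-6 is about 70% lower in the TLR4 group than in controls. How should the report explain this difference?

Attributing the drop to TLR4 requires that both RNAs otherwise affect the cells equally. Both groups share the pulses, but a 500-base-pair duplex, unlike a roughly 21-base-pair control siRNA, activates PKR, OAS/RNase L and interferon signalling in mammalian cells. The resulting translational arrest, RNA decay and cell death over 48 hours could alone lower secreted interleukin-6 by 70%, although RNA sensing can also induce it. The experiment should be repeated with two short TLR4 siRNAs, checking knockdown, viability and the response to TNF. The report should therefore state that the decrease confounds any TLR4 silencing with a nonspecific double-stranded RNA response and does not estimate TLR4 dependence.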